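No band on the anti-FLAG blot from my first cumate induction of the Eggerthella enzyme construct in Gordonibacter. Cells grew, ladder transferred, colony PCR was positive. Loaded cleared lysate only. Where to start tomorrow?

Start by blotting whole cells and the pellet, since many Eggerthella enzymes are membrane-associated or insoluble and get spun out.

1. Run whole-cell, pellet and soluble fractions at equal cell equivalents, with uninduced cells and a known FLAG protein. The ladder only proves transfer. Heat at 70°C for ten minutes, or 37°C for membrane subunits.
2. If the FLAG control is blank, replace the antibodies or substrate.
3. If the signal is in the pellet, check lysis under the microscope, then try 1% DDM or gentler induction.
4. If only the control appears, sequence the plasmid and check tag placement, since signal peptide cleavage removes an N-terminal FLAG. For a catechol dehydroxylase, check that all its own cluster's accessory genes are included and transcribed, whatever their annotation. Omitting the helicase-domain gene (dadhD for dopamine) may prevent expression even with cumate.
5. If that's fine, try 10, 50 and 250 µM cumate in growing cultures, sampling at 6 and 24 hours. Assay substrate conversion too, which can reveal expression a blot misses.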